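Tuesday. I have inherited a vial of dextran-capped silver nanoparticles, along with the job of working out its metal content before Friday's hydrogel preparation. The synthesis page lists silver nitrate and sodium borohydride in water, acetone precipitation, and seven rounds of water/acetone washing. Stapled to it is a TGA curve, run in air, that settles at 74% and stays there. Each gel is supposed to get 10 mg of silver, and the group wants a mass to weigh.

Taking 74% at face value could leave every gel short of silver. The borohydride ended up as sodium borate, and acetone may have dropped it back onto the particles in all seven rounds. Since borate will not burn away, that curve only gives me a ceiling. I will dissolve a weighed sample in nitric acid, measure silver by atomic absorption, and divide 10 mg by the fraction I find. If it falls below 0.74, I will request boron and sodium measurements to see whether salt explains the gap.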